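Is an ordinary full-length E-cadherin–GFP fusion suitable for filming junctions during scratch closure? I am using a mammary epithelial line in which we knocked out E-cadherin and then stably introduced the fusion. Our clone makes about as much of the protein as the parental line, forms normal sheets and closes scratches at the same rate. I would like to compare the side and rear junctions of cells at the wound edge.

A full-length fusion is the standard choice, and its weakness is that it can stall migration when piled on top of endogenous cadherin. That situation calls for removing extracellular repeats EC2–EC4 and swapping the catenin-binding tail for the fluorophore.

Your fusion, however, replaces the missing protein at its usual level, so there is no excess, and closure is normal. Go ahead and compare junction intensities with your clone. A doubly deleted reporter would provide no adhesion in your knockout and would have no native E-cadherin to follow.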